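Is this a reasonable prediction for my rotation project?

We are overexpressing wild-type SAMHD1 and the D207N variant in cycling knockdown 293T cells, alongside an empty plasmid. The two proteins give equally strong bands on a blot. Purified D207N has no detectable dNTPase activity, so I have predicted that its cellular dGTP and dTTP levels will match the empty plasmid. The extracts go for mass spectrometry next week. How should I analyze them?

Yes, your prediction is reasonable, and you can use this variant as your hydrolase-dead control.

Purified-protein results can mislead when a mutation disrupts regulation and spares the catalytic site. The allosteric mutant D137A, for example, can appear inactive in a tube yet partly lower dNTPs when overexpressed. High protein concentration, cellular GTP or leftover endogenous subunits might help it, although the cause is untested.

Your substitution is D207N, which damages the catalytic site itself. None of those aids to activation would repair it. Your blot also shows matched expression, so a lack of depletion would not simply reflect missing protein. Go ahead with the ordinary comparison.

1. Collect all three conditions from several independent transfections, keeping harvest time and cell density consistent.
2. Normalize dGTP and dTTP to cell number, and analyze the two nucleotides separately.
3. Confirm that wild type clearly lowers each pool relative to the empty plasmid. Without that gap, the experiment cannot tell active from inactive protein.
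4. Compare D207N with both controls. You can summarize its position as R = (empty plasmid − D207N) / (empty plasmid − wild type), where zero means no depletion and one means as much as wild type.
5. Report the mean and confidence interval across transfections. A narrow interval around zero supports your prediction, whereas a wide one leaves the question open.
6. Check the ranking with a second method, such as single-nucleotide incorporation.

Cellular results for SAMHD1 mutants are not uniform across labs, so let these measurements confirm the expectation in your line. If they do, report that D207N did not detectably deplete either pool, in agreement with its behavior as a purified protein. You do not need an additional null construct.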